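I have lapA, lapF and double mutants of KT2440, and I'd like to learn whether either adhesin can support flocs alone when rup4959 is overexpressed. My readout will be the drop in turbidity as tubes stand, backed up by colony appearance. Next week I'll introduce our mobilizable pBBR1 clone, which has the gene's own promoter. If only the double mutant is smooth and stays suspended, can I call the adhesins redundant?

First exclude a faulty plasmid in that double mutant, which could mimic redundancy. Transfer the construct by triparental mating, since accounts of some rup4959 pBBR1 clones rearranging in KT2440 involve electroporated cells and not mated ones.

Sequence the smooth strain's plasmid. Then drop selection, isolate a sensitive colony, confirm by extraction that it is cured, and conjugate again. One colony can misrepresent a mutant, so inspect at least 50 on selective LB after 48 hours at 30°C. If smoothness survives replacement with intact plasmid, repeat the settling assay and complement with each adhesin separately.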